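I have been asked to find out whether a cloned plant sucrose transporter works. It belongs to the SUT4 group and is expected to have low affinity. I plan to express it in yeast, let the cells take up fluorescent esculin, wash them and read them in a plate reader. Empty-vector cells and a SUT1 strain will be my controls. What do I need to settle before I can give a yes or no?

First, I should make up the esculin at 8 mM, fully dissolved in 25 mM phosphate buffer at pH 5. The usual 1 mM can leave a working SUT4 at empty-vector background, probably because it has low affinity for esculin. My SUT1 strain would give no warning, since it works at either concentration.

The effect is known for potato StSUT4, and results differ between labs, so I will check my clone once. One plate will hold all three strains at 1 and 8 mM, each with no addition, 20 mM sucrose or 20 mM sorbitol. After shaking for an hour at 30 °C and washing twice, I will read at 367 nm excitation and 454 nm emission and divide by OD600.

Each reading must be compared with empty vector at the same concentration. I expect sucrose to remove about half of a real signal and sorbitol about a tenth. I will keep the lowest concentration that gives sucrose-sensitive uptake above background, and I will not report a negative from 1 mM alone.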